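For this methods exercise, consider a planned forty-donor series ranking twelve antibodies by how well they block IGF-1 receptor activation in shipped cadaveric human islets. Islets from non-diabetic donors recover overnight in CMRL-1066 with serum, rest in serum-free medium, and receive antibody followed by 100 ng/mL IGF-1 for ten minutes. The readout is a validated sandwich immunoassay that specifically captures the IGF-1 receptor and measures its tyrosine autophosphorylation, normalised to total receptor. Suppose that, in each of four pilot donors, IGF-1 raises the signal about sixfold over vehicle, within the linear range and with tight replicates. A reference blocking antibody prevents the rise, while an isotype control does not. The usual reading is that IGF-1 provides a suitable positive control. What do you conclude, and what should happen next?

What else could separate the IGF-1 wells from the vehicle wells, apart from activation of the receptor we care about? At 100 ng/mL, or about 13 nM, IGF-1 might engage some insulin receptors, and with a downstream readout such as Akt that would blur things. Here, though, the assay specifically captures the IGF-1 receptor and reads its own phosphorylation. Hybrids with the insulin receptor may contribute, but they contain the target, and the reference antibody prevents the rise in any case.

Islets also bring their own insulin, which can accumulate during the rest and stimulate the IGF-1 receptor at high concentrations. Together with leftover serum factors, that could raise the baseline until added ligand had little room to act. It would be a real concern before the pilot, but a sixfold rise in all four donors shows that there is ample room. The same result answers the worry that shipping has left the receptors unresponsive, and working within the linear range excludes a saturated assay.

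Could antibody treatment lower the signal for some incidental reason? The isotype control argues against a general effect of adding immunoglobulin, and normalising to total receptor accounts for differences in islet amount and receptor abundance. Poor penetration into the islets could limit blocking, but the reference antibody evidently reaches the receptors that respond. Individual candidates may penetrate less well or remove receptor from the surface, yet those properties are part of how well they block activation in this tissue. They would matter for a claim about mechanism, which is not being made.

Finally, four donors cannot represent every preparation among forty, and the size of the response will vary. Still, the effect is large, repeatable and specifically blocked, and each donor's own vehicle and IGF-1 wells provide the scale against which inhibition is measured.

None of these alternatives undermines the pilot, so I conclude with good confidence that IGF-1 is a suitable positive control. Go ahead with the forty-donor ranking, using the same conditions and controls.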